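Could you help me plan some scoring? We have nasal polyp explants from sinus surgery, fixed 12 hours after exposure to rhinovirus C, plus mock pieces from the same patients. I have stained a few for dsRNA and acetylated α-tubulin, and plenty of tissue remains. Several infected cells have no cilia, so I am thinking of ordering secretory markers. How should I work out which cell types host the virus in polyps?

Add FOXJ1 to your panel before pursuing secretory cells. Rhinovirus C can disperse apical tubulin within 12 hours while leaving FOXJ1 detectable, so your bare cells may be ciliated ones. Trace each dsRNA signal to its nucleus, and score FOXJ1-positive cells as ciliated regardless of tufts. Log tubulin separately as apical, dispersed or absent. This evidence comes from cultures and varies between labs, so test it in your explants. Tufted infected cells should retain FOXJ1, and bare FOXJ1-positive cells should be more frequent among infected cells than among neighbors or mocks.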